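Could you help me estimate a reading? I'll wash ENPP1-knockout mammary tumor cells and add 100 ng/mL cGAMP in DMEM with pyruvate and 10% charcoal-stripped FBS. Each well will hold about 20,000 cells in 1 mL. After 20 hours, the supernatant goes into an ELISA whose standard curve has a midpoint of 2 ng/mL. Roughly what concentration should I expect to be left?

Many people would ask about uptake, but so few cells in a whole milliliter should barely dent the supply.

Your estimate depends more on an ingredient that has been through an extra purification. It is natural to suppose that such an ingredient keeps every property except the one deliberately removed. Yet keeping most of a mixture's protein is no guarantee of keeping each catalytic activity.

Ordinary FBS destroys cGAMP through soluble ENPP1, and charcoal is meant to take out small lipophilic molecules. You might therefore predict only a trace, load the samples almost neat, and find them tenfold or more too concentrated to read properly.

Expect something near 100 ng/mL. Stripped FBS can lack the hydrolyzing activity of ordinary serum, and your knockout cells have no ENPP1 to contribute. This is an observation about one commercial product, with no established explanation, so put cell-free wells of your medium on the same plate.

Take a time-zero sample, and dilute it and the 20-hour samples alike: 100 divided by 2 gives 1:50. Recovery should be close to complete with or without cells. If it is low in both, suspect the serum lot. If it is low only with cells, check whether ordinary growth serum survived the wash.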